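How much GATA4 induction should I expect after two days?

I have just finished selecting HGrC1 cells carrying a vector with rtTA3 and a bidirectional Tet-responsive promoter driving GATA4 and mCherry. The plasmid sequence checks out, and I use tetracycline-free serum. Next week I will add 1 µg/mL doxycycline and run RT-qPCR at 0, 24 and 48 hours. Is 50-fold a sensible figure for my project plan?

Writing down 50-fold would probably overstate the response by more than an order of magnitude. HGrC1 was immortalized using Tet-Off and still makes tTA, which binds the same operators as rtTA3. It drives your cassette without doxycycline, and rtTA3 takes over when you add the drug. Expect abundant GATA4 from the start and little further gain. Your serum leaves tTA fully active.

Look for mCherry in untreated cells today. Then run your time course with and without drug, calculating ΔCt as transgene Ct minus reference Ct and induction as 2^(untreated ΔCt − treated ΔCt). A ratio near one with plentiful transcript suggests the promoter was already on. The flat response is inferred from the mechanism, so it needs this check. Also follow growth in treated parental cells, because doxycycline may turn down their immortalizing genes.

If sustained GATA4 suits your question, compare several clones with identically selected mCherry-only controls. If you need a defined start, use a cumate switch, transient transfection or a host without tTA.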